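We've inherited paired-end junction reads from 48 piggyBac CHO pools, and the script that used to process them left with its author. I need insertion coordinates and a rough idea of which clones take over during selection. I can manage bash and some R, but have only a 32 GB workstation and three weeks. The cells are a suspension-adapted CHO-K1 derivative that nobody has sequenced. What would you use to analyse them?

I'd use cutadapt, BWA-MEM and samtools in a bash loop, then call sites in R. That fits comfortably in 32 GB, and you needn't sequence your line.

1. Inspect a few thousand reads to locate the transposon end, linker and any UMI. Establish whether the DNA was sheared or digested, since that determines how you count.
2. Index the Chinese hamster CriGri-PICRH-1.0 assembly with your donor and helper plasmids added. Its chromosome-scale scaffolds help annotation, although CHO rearrangements mean your line's layout will differ.
3. Extract any UMIs with UMI-tools. Use cutadapt to require and remove the transposon end, allowing 10% mismatches, and trim read-through from both mates. Keep flanks of at least 25 to 30 bases.
4. Align, keeping primary, properly paired reads with MAPQ of at least 30 whose first three genomic bases match exactly. Avoid a whole-read identity cutoff such as 95%. A site's reads share one flank, so a local difference between your line and the reference could remove nearly all of them. Tally plasmid and multimapping reads separately, since a dominant clone could sit in a repeat.
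5. Take the transposon-adjacent base as the coordinate, minding the strand. Merge positions within 5 bases using GenomicRanges, and check for piggyBac's four-base target motif, which nearly all real sites should have.
6. Count UMIs or distinct shear points per site, requiring two for a confident call. Shear points saturate for big clones and can understate a takeover even after correction with the sonicLength package. Without UMIs, check the leading sites' read shares too, allowing for PCR bias. Digested libraries without UMIs leave only read counts, so treat those as rough rankings.
7. Plot each site's share across selection. PiggyBac clones often carry several insertions, so sites rising together may be one clone. Trace sites shared between unrelated pools for possible cross-contamination.

Spend the first week getting one early and one late pool right, the second running all 48, and the third confirming the top few junctions by PCR if DNA remains.

If many good flanks fail to map, try them against a CHO-K1 assembly. Published pipelines such as TAPDANCE are worthwhile if your library design matches theirs, but adapting one could take longer than writing this. Test any built-in identity cutoff on a known clone, if you have one.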